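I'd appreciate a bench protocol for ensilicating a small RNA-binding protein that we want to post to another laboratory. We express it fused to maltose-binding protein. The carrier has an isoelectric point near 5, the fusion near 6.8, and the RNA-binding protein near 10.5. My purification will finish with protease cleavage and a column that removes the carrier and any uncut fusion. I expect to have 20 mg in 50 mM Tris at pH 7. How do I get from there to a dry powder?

The detail that matters is that you remove the carrier before adding any silica. An acidic protein can give almost no filterable powder in Tris, even as a near-neutral fusion with a basic domain. If you were coating the uncut construct, I would have you compare Tris with 50 mM glycine at pH 7.4 at small scale. Your reaction will contain only a strongly basic protein, so that warning does not apply, and you can follow the ordinary recipe with its ordinary checks.

1. Put a little purified protein aside for later comparison. Adjust the rest to 1 mg/mL in your Tris buffer, which will give you about 20 mL.
2. Mix in prehydrolysed tetraethyl orthosilicate at 1:50, or 0.4 mL for 20 mL. Write down the reaction pH so that you can reproduce it next time, and leave the mixture for an hour.
3. Try a little of the suspension on a 0.7 µm filter. Once you know that the filter holds the particles, put the rest through.
4. Assay the filtrate for protein as you collect, using buffer-matched standards. This belongs in every run, since seeing a solid doesn't tell you what is in it.
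5. Let the material on the filter dry for 24–48 hours, then record its weight.
6. Test the release on 1 mg of powder. Start with 0.5 mL of 50 mM Tris at pH 7 mixed with 0.5 mL of 190 mM sodium fluoride at pH 2.9, and give it one hour. This mixture requires hydrofluoric acid precautions, so warn the receiving laboratory as well.
7. Exchange the released protein into your assay buffer and work out recovery relative to the input. Check on a gel that it is intact, and compare its RNA binding with that of the sample you saved.

Stay with Tris, and send the powder once those routine checks are satisfactory.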